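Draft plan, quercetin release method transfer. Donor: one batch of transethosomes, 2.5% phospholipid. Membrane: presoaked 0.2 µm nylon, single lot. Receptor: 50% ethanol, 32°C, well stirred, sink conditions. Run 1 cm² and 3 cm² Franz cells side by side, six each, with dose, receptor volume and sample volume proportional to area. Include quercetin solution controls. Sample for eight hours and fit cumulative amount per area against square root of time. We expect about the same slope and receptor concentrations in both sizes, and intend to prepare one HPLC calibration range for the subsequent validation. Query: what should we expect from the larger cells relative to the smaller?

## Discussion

What makes release per area independent of cell size? Each square centimeter must see the same donor depth, membrane and receptor capacity. You scale dose and receptor volume with area, so those match. Sample volume scales too, so each withdrawal removes the same fraction.

Could the ethanol upset this? It can cross into the donor and loosen or disrupt the vesicles. That affects what the release rate means. But ethanol entry per unit dose should be the same in both sizes, so I see no reason for it to separate them. The same goes for any vesicles passing through the pores, and for donor depletion bending the square root plot.

What about quercetin binding to nylon? That is plausible, and could lower the early readings. Yet exposed membrane per unit dose is constant, and you use one lot. The clamped rim may count for a little more in the small cells, but your solution controls should expose any meaningful difference.

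Does anything else fail to scale? Stirring does not automatically match between vessels. With well stirred receptors and sink conditions, though, I expect the unstirred layer to add only a modest resistance. Could the dose spread unevenly over the wider opening? At 2.5% phospholipid the dispersion should be fluid enough to level, and its average depth is unchanged.

I therefore expect the larger cells to release about three times the total mass, with about the same amount per area, the same slope and the same receptor concentrations. I am fairly confident of this, within ordinary variation between cells. Run the comparison as drafted and prepare one HPLC calibration range for both sizes.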